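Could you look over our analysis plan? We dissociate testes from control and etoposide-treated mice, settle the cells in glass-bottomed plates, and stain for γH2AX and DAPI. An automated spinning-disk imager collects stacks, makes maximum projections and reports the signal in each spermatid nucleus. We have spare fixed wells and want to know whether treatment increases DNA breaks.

Your projections flatten each spermatid's acrosome onto its nucleus. Should anti-γH2AX cross-react there, the software would record damage, even with clean no-primary wells and strong sex bodies. Support for this cross-reaction is thin, and labs report different things in round spermatids, so test it on your plates.

Stain spare wells with peanut agglutinin at around 5 µg/mL, using a distant channel, sequential exposures and single-color controls. Save unprojected slices about 0.3 µm apart. Classify control spermatids by step from acrosomal and nuclear shape, then see whether γH2AX tracks the lectin.

For steps where it does, exclude the acrosome plus a measured blur margin from the nuclear region. Leave other steps unmasked. Detect round-cell foci at an initial twice-background cutoff spanning two slices, calibrated with untreated and irradiated cells. In elongating cells, which make γH2AX naturally, compare background-corrected means within steps.

If you mask, review per-mouse results with absent, standard and wider masks, and report discarded volume and unresolvable cells. Back up any treatment effect with a different γH2AX antibody and a comet assay.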